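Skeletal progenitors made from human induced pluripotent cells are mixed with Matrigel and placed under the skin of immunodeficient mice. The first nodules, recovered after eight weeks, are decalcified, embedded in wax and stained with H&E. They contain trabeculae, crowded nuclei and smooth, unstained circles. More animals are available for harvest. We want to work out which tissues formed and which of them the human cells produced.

Begin with how an unstained circle arises. An adipocyte consists mostly of a lipid droplet coated with perilipin. Wax processing dissolves the lipid and leaves a hole. A pocket of persisting gel can look equally blank. Setting aside vessels and tears, we have:

Clear area = adipocyte area + non-adipocytic pocket area.

H&E measures only the sum, so true fat could account for all of it or none. Separating the terms requires features that only fat possesses, and the procedure follows from there.

1. Since the protein coat survives embedding, stain wax sections for perilipin.
2. Since the lipid survives freezing, reserve tissue at the next harvest for cryosections and Oil Red O.
3. Since a failed stain also looks blank, take known fat through identical processing, including any decalcification.
4. Assign perilipin-rimmed circles, supported by lipid staining, to the first term. Assign double negatives to the second, as probable residual matrix. That attribution rests on elimination alone. Untested circles stay unidentified.

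Crowded nuclei likewise have two possible sources, because implants can attract both blood-forming and inflammatory cells.

5. Since blood formation requires immature cells, use native marrow as a reference and seek erythroid, granulocytic and lymphoid precursors, together with megakaryocytes and sinusoids.
6. Since it also requires progenitors, analyze fresh nodules by flow cytometry for mouse lineage-negative, Sca-1-positive, c-Kit-positive cells.
7. Since the implantation response should subside, sample several dates. Neutrophils and macrophages should recede over roughly a month while progenitors remain.

Finally, either species could have supplied a tissue.

8. Pair a human-specific marker with osteopontin for bone, collagen II for early cartilage and perilipin for fat. Identify host blood cells with mouse-specific CD45.

Credit the human cells only where identity and origin are both established. Finding no fat leaves their adipogenic capacity open, and the cavities are at most "marrow-like" without long-term reconstitution assays.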